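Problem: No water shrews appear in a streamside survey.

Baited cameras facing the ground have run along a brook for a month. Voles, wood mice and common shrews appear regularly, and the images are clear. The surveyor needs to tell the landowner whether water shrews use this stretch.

Most people check that other species triggered the cameras, then report absence. Yet busy cameras can miss residents. Overhead white-flash units may detect Julia Creek dunnarts a tenth as often as box traps do. Results differ across labs and species, so test your setup on a brook known to hold water shrews. Divide their independent visits by working camera-nights to obtain p. For your own n camera-nights, quote the chance of detection, 1 − (1 − p)^n. If it is small, leave the question open and use a method that detects water shrews better.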